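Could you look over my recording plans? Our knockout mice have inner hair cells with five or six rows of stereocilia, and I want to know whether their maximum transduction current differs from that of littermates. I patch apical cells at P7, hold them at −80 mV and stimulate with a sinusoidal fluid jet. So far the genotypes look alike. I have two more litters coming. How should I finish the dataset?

Bundles with extra rows can split under a fluid jet before all their channels are recruited. Gentle and hard drives can both read low, so your knockouts could be hiding a larger current.

Keep the amplitude safe and add an excitatory offset. Program two identical bursts, each five cycles at 50 Hz, separated by a 100 ms step toward the tallest row. In pilots, try the second burst after and during the offset, then fix the timing for both genotypes. A held offset must still allow the negative half-cycle to close the channels.

Raise the sinusoid until the current levels off, staying below drives that separate rows. Start the step at a quarter of that peak drive and increase it cautiously until the second response stops growing.

Report both mean peak-to-peak currents and R = second/first. A ratio above one suggests missed current, provided bursts without the step match. Compare the largest reproducible currents, discarding sweeps after damage and treating unsaturated responses as lower bounds. These settings are unvalidated, so judge the gain from your own ratios.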